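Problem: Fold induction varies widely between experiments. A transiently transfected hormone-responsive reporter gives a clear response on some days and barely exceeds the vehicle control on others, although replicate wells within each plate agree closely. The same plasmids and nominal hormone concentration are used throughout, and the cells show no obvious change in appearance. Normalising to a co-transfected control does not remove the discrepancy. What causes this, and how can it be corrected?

The likeliest cause is a variable background of hormone in the medium, which switches the reporter on in the vehicle wells and compresses the fold induction. Tight replicates point to something shared by the whole experiment, and a co-transfected control cannot correct for differences in hormone responsiveness.

First compare the vehicle and treated values separately across good and bad runs. A raised vehicle signal suggests background activation, whereas a reduced treated signal suggests weak cells or weak hormone. Check that the control reporter is not itself responding to treatment.

1. Serum supplies steroid and thyroid hormones, and carryover varies with lot and washing. Use one lot of charcoal-stripped serum at 5 to 10%, wash the cells, and allow a fixed 24 to 48 hours of withdrawal, or about 72 hours for oestrogen assays. Omit phenol red for those, as it has weak oestrogenic activity. An antagonist that lowers the vehicle signal supports this diagnosis.

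2. Receptor levels change with density, passage and transfection efficiency. Seed counted cells from subconfluent cultures within a narrow passage range, fix the timings, and test for mycoplasma. If the receptor is transfected, titrate it and keep the plasmid ratio constant, since excess can raise basal activity.

3. The delivered dose may vary through degradation, precipitation or adsorption to plastic. Make fresh dilutions from single-use aliquots and match the solvent in all wells, at 0.1% or less. A dose near the EC50 magnifies small errors, so use a saturating dose as the positive control.

To separate these in one experiment, split a single transfection between the usual medium and stripped medium, and run dose-response curves with old and fresh hormone. A lower baseline in stripped medium implicates serum, while a shift between stocks implicates dosing. If both curves remain weak, thaw early-passage cells.

If variation persists, use a stable reporter line or one large frozen batch of cells, and express results relative to a reference agonist on every plate.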